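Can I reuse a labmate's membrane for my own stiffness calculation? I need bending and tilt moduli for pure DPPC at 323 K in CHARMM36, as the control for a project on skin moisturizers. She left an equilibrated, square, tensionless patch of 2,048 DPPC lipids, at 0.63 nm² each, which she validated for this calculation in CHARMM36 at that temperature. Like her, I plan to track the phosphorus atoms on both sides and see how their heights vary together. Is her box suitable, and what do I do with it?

Most people would just continue from her coordinates, and here that is right. Borrowed boxes cause trouble when they were validated in a model whose leaflets stay coupled to higher wavevectors, as when a small MARTINI patch is converted to CHARMM36. Hers was validated with your force field, lipid and temperature, so the sizing carries over.

1. Keep the box and run at zero tension. The largest undulations are slow, so allow a microsecond or more if you hope to approach 5% precision.

2. List the wavevectors. Your side length is L = √(2,048 × 0.63/2) ≈ 25.4 nm, and q = (2π/L)√(i² + j²) for integers i and j.

3. Select those below 0.9qd, where qd is the decoupling wavevector. Starting from 0.82 nm⁻¹ puts the limit near 0.74 nm⁻¹. That admits 0.25, 0.35, 0.49, 0.55 and 0.70 nm⁻¹, which is enough for a three-parameter fit.

4. For each frame, build a height surface from each leaflet's phosphorus atoms and Fourier transform it to obtain the amplitudes h₊ and h₋. Average over frames to get C(q) = Re⟨h₊(q)h₋(q)*⟩.

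5. Fit L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], where kT is the thermal energy. Solve for the bending modulus κ, the tilt modulus κθ and qd together, then update the selection using the fitted qd.

6. Get uncertainties from the scatter among wavevectors of the same length and from refitting over different ranges. Some trade-off between κθ and qd is normal for pure DPPC.

You should land near 26 kT for κ and 60 mN/m for κθ. If the error bar on κ is wider than you need, extend the trajectory. You can start from her patch as it stands.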